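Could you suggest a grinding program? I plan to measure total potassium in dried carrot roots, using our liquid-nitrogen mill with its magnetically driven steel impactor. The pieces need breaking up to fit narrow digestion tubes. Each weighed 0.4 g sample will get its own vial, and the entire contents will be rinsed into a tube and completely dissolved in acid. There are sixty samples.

Metal from the impactor is the usual concern, but steel wear adds no meaningful potassium. The other temptation is to choose full speed, when harder processing can give a poorer product. Oversonicated bacteria, for example, yield an extract that makes less protein, possibly because of released debris.

Your mill may well overshoot too. Root can end up twice as coarse at 15 per second as at 10, and extra grinding doesn't fix it, so anyone needing fine powder must settle the rate first. For that to bias an assay, though, particle size must influence what gets sampled or extracted. You dissolve everything, and coarse particles deliver their potassium just as fine ones do.

Go ahead at the maximum rate. Precool for five minutes, grind until the pieces are small enough for your tubes, and rinse everything across for digestion.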